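An injection of the signalling protein LIF is meant to restore embryo implantation in mice deficient in uterine glands. If the uterus also responds weakly to progesterone, the injection can fail on the normal day yet work a day later, because receptivity is delayed. More generally, testing on another animal's timetable can turn "not yet" into "never".

**Worked case**

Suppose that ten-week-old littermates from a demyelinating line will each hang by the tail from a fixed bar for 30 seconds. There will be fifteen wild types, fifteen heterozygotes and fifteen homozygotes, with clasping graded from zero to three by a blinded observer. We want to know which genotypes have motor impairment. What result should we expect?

All three groups get one deadline, suited to the quickest, so a lagging response will go unrecorded. Heterozygotes resemble the late uterus, and the half-minute resembles the normal injection day. Expect severely affected homozygotes to clasp, but if the heterozygotes are mildly affected, they will probably look normal, wrongly suggesting a purely recessive defect.

The remedies differ, however. An injection can simply be postponed, whereas this delay runs within the test, possibly through fatigue, so the test itself must last longer.

Mildly affected mice tend to stay spread at 1–2 minutes and narrow by 4–5, while most wild types are still spread at six. Before calling any genotype unaffected, film six continuous minutes, with ethical approval and a rule to stop for distress. Replace the grades, which can miss gradual narrowing, with the measured angle between the hindlimbs in those two windows.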